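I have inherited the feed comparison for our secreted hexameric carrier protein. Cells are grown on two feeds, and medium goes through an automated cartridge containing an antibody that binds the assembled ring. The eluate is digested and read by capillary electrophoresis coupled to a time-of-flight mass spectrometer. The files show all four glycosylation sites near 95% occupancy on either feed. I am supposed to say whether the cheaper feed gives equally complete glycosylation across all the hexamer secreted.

My first concern is what reaches the capillary. The cartridge recognizes a conformation, so it could pick similarly well-glycosylated rings out of two quite different harvests. That selection can add something like 20 percentage points or more to occupancy, even at sites nowhere near the epitope. Perhaps underglycosylated rings fold imperfectly and bind weakly, though I can't assume that mechanism. Neither a different instrument nor extra replicates would recover them.

If we only wanted to use the cartridge eluate, I could finish today. Since the question covers all secreted hexamer, I need material captured through a tag and then sorted by size.

I will request a His-tagged construct and at least two independent cultures per feed. I will split every harvest between the cartridge and nickel resin. Nickel will also collect incomplete assemblies, so I will isolate the hexamer peak by size exclusion and run a native gel. I must not mistake the correct band for proof of native folding.

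All portions will get the same digest and instrument settings. My calculation at each site is glycosylated signal over the sum of glycosylated and unglycosylated signals. Within each feed, I will compare the route difference with the spread between cultures, keeping the four sites separate so that one affected site isn't diluted. Then I will compare feeds using the nickel-route values, with the route marked on every plot.

I will save the cartridge flow-through and measure its hexamers too. If f is the fraction of hexamers retained, f × bound occupancy + (1 − f) × unbound occupancy should reproduce the overall figure.

I can't rescue the old files by subtracting 20 points. There is little evidence on how the effect varies between proteins, and it could run backward if a glycan impedes this antibody. My interim note will say that captured hexamer looks alike on both feeds, while total vacancy may be substantially higher on either. Even the final report will exclude anything degraded before secretion.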